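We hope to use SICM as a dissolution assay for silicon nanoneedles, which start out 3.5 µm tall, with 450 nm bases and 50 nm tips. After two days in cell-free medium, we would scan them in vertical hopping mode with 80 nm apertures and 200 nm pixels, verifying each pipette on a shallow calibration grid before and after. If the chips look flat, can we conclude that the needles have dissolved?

A faulty pipette would be most people's first objection, but your grid scans cover that.

The difficulty is that you would be inferring absence with a detector that may miss the intact object. Any method that needs a minimum response gives the same blank for something gone and something below threshold.

Your starting walls are only about 3° off the pipette's axis, with tips smaller than the aperture. They probably block too little current to reach the setpoint, so even undissolved needles could be scored as completely lost.

A flat vertical scan therefore cannot demonstrate dissolution, because sharp, steep needles can be invisible from that direction. Incline the pipette and hopping axis to about 33° above the chip, use hops exceeding 6.4 µm, and convert to substrate coordinates before reading heights. Experience with this is limited, so first confirm that those settings show an unsoaked array without damaging it. Then verify any apparent loss by electron microscopy.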